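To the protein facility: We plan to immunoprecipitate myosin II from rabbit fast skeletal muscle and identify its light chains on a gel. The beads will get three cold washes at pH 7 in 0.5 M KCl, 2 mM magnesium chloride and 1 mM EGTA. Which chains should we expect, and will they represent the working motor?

Reply: You are taking an inventory after washing, which can erase partners that detach quickly. That probably explains why myosin-19 pulldowns in EGTA show a regulatory chain but miss the calmodulin needed for full speed. That motor calls for a calcium pulldown and add-back titrations, particularly as an excess of the recovered chain can slow it.

Such a loss requires a loosely held chain, however. Skeletal myosin II has two IQ motifs per heavy chain, with well-established occupants that stay bound through cold, high-salt purification under conditions like yours.

Expect essential light chains, in two isoforms, and the regulatory light chain. These are the working motor's partners, so send the samples as planned.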